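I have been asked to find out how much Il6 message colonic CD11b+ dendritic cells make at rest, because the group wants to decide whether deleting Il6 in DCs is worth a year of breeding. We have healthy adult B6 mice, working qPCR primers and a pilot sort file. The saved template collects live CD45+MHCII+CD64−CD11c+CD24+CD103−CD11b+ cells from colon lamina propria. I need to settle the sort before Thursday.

A quick sort would credit DCs with Il6 from macrophages. Roughly 30% of this gate is CD14+, mixing real DCs with Il6-rich atypical macrophages that lack CD64, F4/80, CD88 and CX3CR1. Dumping CD14 would throw away those DCs too. I will therefore stain CD14 and CD26 and plot them together within the final gate. For qPCR, I will collect CD14−CD26+ DCs, CD14+CD26+ DCs and CD14+CD26− macrophages separately, and base my breeding advice on the two CD26+ tubes. These assignments come from one laboratory, so I will also check the sorted cells' morphology.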